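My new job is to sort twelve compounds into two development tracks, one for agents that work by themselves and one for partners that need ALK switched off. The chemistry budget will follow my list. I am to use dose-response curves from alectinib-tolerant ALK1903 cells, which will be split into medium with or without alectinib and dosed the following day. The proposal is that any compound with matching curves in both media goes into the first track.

The sorting only works if ALK activity differs between the two media, and on the day after splitting I should expect it to be low in both. These persisters have not regained ALK phosphorylation after one drug-free day, though they have by about two weeks. A compound that absolutely requires ALK to be off could therefore give matching curves and be funded for the wrong purpose.

I will request phospho-ALK and total ALK blots from spare vehicle wells in both arms, at dosing and readout, with untreated parental lysate as the benchmark. Curves obtained while phosphorylation is low can identify active compounds, but cannot assign a track.

For that, the first thing I'll try is following the washout on days 0, 1, 3, 7 and 15, and repeating the paired curves as soon as phosphorylation nears parental. I must retest alectinib tolerance at that point. If it has disappeared, I no longer have persisters, and the compounds stay unassigned. If it holds, those that kill equally well in both media go into the first track, and those that need alectinib go into the second.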